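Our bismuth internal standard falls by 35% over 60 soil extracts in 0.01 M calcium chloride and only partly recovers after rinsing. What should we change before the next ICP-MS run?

The likeliest cause is calcium salts building up on the cones, since your extractant carries about 400 mg/L of Ca and rinsing won't remove the deposit. I'd clean the cones and dilute the extracts tenfold in 2% nitric acid. If detection limits won't allow that, dilute less and use aerosol dilution.

Before cleaning, look at the cones and the last run's data:

- A gradual fall in all internal standards, with a pale crust at the orifices, points to deposition. After cleaning, condition with diluted matrix for 15 to 20 minutes, then tune and calibrate.
- Erratic signals or changing nebuliser back pressure suggest salt in the nebuliser or injector. Clean both, use an argon humidifier and replace flattened pump tubing.
- If only bismuth falls, suspect hydrolysis or sticking in the internal standard line. Make it fresh in 2% nitric acid with 0.5% hydrochloric acid, and check that the extracts are acidified.

Match the standards and blanks to the diluted calcium chloride, rinse for 60 to 90 seconds between samples, and run a check standard every ten. Try 20 extracts first, aiming for internal standard recovery within 80 to 120%. If it still slides, run shorter batches with recalibration, or use a high-matrix interface.

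From the last run, repeat any samples outside your recovery limits or bracketed by failed checks.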